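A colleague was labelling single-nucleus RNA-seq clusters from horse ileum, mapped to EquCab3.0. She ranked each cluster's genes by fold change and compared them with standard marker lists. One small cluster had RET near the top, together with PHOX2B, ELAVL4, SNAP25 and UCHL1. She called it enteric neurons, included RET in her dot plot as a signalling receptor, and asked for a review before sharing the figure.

Her reading is sound. RET deserves a moment's thought in horse data because mast cell tryptase appears to have been given that symbol in at least one EquCab3.0 annotation. That problem shows itself when RET is an inexplicable top marker of cells expressing MS4A2, FCER1A and HPGDS, while tryptase seems to be missing. One would then translate the annotated gene and compare its protein with human tryptases before trusting the name.

Here RET accompanies PHOX2B, ELAVL4, SNAP25 and UCHL1. Those genes establish a neuronal identity on their own, and enteric neurons are among the best known sites of true RET expression, since they use it to respond to GDNF family ligands. The gene is where biology predicts, and no expected marker is unaccounted for. There is no reason to suspect a hidden protease in this cluster.

She should keep both the cluster label and the gene name. After the usual checks for doublets, ambient RNA and representation across samples, the figure can go out as drawn.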